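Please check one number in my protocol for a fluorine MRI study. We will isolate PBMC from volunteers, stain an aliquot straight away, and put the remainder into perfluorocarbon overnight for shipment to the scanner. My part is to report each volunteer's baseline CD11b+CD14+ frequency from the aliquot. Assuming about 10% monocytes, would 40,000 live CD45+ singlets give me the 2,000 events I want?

Yes, it would. The roughly tenfold fall in measured CD11b+CD14+ frequency that can follow overnight perfluorocarbon labeling and transport concerns cells that have been through that process. Your aliquot is stained beforehand, so ordinary fresh PBMC frequencies apply.

Divide the target by the expected fraction: 2,000 ÷ 0.10 gives 20,000 cells. Collecting twice that covers volunteers with as few as 5% monocytes. Gate on singlets, live cells and CD45 as you normally do, then report the CD11b+CD14+ percentage. Leave the stopping count at 40,000.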